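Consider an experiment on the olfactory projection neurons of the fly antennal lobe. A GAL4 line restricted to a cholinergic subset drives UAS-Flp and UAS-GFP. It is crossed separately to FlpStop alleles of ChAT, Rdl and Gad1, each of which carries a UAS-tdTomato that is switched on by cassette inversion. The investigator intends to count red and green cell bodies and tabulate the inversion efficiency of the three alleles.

GAL4 and Flp do not guarantee labelling, because a reporter can apparently be silenced with its host gene. Predict each pairing first. These neurons use acetylcholine and receive GABA, so ChAT and the receptor gene Rdl should label most cells, whereas Gad1 may label none. Report double-positive cells divided by green cells, per brain, as a lower bound on inversion. Also cross Gad1 to nSyb-GAL4 with UAS-Flp. If other neurons turn red, and ChAT labels the projection neurons, a Gad1 zero is valid. Silencing remains unproven, so determine inversion by orientation-specific PCR on sorted cells.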